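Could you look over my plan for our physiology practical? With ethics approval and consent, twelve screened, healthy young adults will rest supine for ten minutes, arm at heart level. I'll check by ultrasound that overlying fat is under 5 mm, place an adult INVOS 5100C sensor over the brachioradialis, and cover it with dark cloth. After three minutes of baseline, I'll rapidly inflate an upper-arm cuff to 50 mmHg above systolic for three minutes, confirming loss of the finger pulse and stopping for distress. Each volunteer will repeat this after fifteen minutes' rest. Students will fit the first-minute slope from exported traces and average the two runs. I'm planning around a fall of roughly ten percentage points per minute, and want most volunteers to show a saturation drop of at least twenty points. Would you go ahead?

Your target depends first on whether the light reaches muscle. Fat consumes little oxygen and can flatten the response, but the adult sensor's 3 and 4 cm spacings sample to a rough depth of 1.5 to 2 cm, well beyond your 5 mm limit. The INVOS subtracts much of the superficial signal, which should favour muscle here. Myoglobin contributes to the reading, and the calibration was designed around the brain, so the values are specific to this device. Neither prevents students from measuring a clear fall.

The cuff can also trap venous blood, changing the signal through pooling. Rapid inflation to 50 mmHg above systolic keeps that phase short, and loss of the finger pulse supports arterial occlusion. The dark cloth might warm the skin slightly, but hardly enough to change muscle metabolism. The first occlusion will cause reactive hyperaemia and could slightly condition the second response, although fifteen minutes should be ample recovery from three minutes of resting ischaemia.

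I also considered the monitor's range and timing. It reads from 15 to 95%, so a long occlusion can flatten against the lower limit. From a rough baseline of 60 to 75%, your expected rate would finish at around 30 to 45%. A fast responder might approach the floor late on, but only after providing the first-minute slope and passing twenty points. Updates every five or six seconds give about ten readings for the fit, which is adequate for teaching. Ten points per minute is a plausible rough estimate, and even seven would meet your target if sustained.

Yes, I would go ahead as planned. I am fairly confident that most volunteers will drop by at least twenty points, though less sure of the exact slope. The remaining risk is that one or two slow responders fall short, which your aim already allows.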